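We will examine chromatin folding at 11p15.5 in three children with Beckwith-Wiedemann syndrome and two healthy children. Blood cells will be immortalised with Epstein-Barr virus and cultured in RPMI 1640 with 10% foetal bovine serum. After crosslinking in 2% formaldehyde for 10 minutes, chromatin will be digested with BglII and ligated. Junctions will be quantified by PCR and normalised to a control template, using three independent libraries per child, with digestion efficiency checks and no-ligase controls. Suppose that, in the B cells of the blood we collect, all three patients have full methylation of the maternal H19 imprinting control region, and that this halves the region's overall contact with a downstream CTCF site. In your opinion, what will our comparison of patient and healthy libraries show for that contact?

The libraries will come from lymphoblastoid lines, so the first question is whether those lines keep the methylation difference present in the blood. Epstein-Barr virus transforms B cells, the very population stipulated to carry the defect. Transformation and culture do alter methylation, particularly through broad losses outside CpG-rich regions, and prolonged passage can leave a line dominated by a few clones. Imprinting control regions, however, are generally among the more stably maintained sequences. A fully methylated maternal H19 region should be copied at each division much as the normal paternal one is, and its methylation keeps CTCF from rebinding.

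To erase the contrast, a large share of maternal alleles would have to lose methylation and regain CTCF binding in independently derived patient lines, or both healthy lines would have to gain it extensively. As a rough illustration, reversion in a fifth of patient cells would only move the contact ratio from 0.5 to 0.6. Since the defect starts out complete, there is also no normal B-cell subpopulation ready to take over. Drift in an individual line is possible, but wholesale loss of the difference is unlikely at modest passage.

A second possibility is that methylation changes cutting and thereby mimics a change in contact. BglII recognises AGATCT, which contains no CpG, and is not blocked by CpG methylation. The digestion checks cover differences in accessibility, while the control template corrects for primer efficiency.

The patient libraries should therefore show a reduced contact between the H19 control region and the downstream CTCF site, at roughly half the healthy level. The assay sums both parental alleles, and the supposed halving already applies to that total, so no further dilution is expected. A bisulfite measurement at harvest, expected to be near 100% in patients and 50% in controls, would document that the lines retained their original states.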